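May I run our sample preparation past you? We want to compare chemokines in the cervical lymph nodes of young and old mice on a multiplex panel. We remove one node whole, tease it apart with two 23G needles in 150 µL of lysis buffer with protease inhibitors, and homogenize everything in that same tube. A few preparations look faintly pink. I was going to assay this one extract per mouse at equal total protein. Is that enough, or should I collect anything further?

A protein panel can detect only what sampling delivers into the tube. When a needle is passed into a node without suction, it retrieves microliters, which flushing dilutes around a hundredfold. In that setting, a first pass may recover too little, and there is tentative support for assaying the initial flush of a second pass alongside equally diluted blood.

You homogenize the entire node. Your needles are just dissecting tools, and no tissue remains for another pass to sample, so your single extract is the right material.

Keep it cold, clarify it at about 10,000 g for ten minutes at 4°C, and measure the supernatant's total protein with an assay compatible with your buffer. Freeze aliquots at −80°C. Bring all extracts to one protein concentration within the panel's range, and prepare standards and blanks in matching buffer. Run duplicates with both ages spread across each plate, and treat the mouse as the unit of analysis. Note the pink samples and keep dissection consistent, since unperfused tissue normally contains a little blood.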